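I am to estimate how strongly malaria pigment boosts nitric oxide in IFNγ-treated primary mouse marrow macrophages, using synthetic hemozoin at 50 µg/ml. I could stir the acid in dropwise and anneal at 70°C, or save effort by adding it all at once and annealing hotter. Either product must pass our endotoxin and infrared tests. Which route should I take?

Endotoxin is the obvious fear, but a contaminated batch would be rejected whichever route I took.

What the routes change is how a solid grows, and I will be dosing that solid by weight. Fast precipitation tends to give finer particles, with more surface per microgram, which probably changes how strongly cells react.

The shortcut favors aggregated nanocrystals that still have the right infrared bands. In a mouse macrophage line, they lift nitric oxide to about three times the IFNγ baseline, where parasite-sized synthetic crystals give twice. I suspect primary cells would also exaggerate, though only running both preparations would settle it.

I'll take the slow route to control size, adding propionic acid over 20 minutes to pH 4, then leaving the mixture still for 18 hours at 70°C. Scanning electron microscopy must show uniform 0.8–1.0 µm crystals. Since real pigment can be more active than acid-precipitated hemozoin, I'll also put both on the marrow cells at matched heme doses before describing my estimate as high or low.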